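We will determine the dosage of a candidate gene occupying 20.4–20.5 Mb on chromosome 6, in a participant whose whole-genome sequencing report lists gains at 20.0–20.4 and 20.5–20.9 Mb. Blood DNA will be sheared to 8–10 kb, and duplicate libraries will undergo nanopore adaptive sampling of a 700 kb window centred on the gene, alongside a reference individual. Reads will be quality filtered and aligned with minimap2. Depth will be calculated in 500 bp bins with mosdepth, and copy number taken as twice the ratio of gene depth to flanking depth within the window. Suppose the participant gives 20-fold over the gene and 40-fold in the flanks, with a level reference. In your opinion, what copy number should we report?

The formula gives 2 × 20/40 = 1 copy, but it assumes that the flanks are diploid. Your window spans 20.1–20.8 Mb, so both flanks lie entirely inside the reported gains. The baseline is therefore elevated, and a normal gene between two gains will look deleted. Duplicate libraries will reproduce this error, while the level reference only shows that the dip is not a general coverage artefact.

The measurement establishes that the gene has half the dosage of its flanks. Four flanking copies would mean two gene copies, at about 10-fold depth per copy. Three flanking copies would imply 1.5, requiring mosaicism and fitting less simply. A single gene copy would require diploid flanks, contradicting the genome report.

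To fix the absolute scale, normalize the gene against diploid regions in the existing whole-genome data, or add distant diploid control targets to the nanopore run.

Do not report a deletion. The best-supported result is **two copies of the gene between four-copy flanks**, provisional until confirmed against that external baseline.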